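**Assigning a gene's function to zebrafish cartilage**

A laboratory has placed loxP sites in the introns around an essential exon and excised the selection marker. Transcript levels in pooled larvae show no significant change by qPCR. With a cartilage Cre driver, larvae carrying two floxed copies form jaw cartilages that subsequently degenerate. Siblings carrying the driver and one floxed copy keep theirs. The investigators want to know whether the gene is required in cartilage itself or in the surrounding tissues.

The deciding animal is the homozygote without Cre. The existing groups differ in the number of engineered copies in every cell, so a recessive fault in the allele could explain the entire result. Intronic insertions can disturb regulation or RNA processing even after marker excision, and a short qPCR product does not demonstrate that protein is made. Such alleles can be nearly null. How often this happens is uncertain, so test the line directly.

1. Intercross Cre-negative heterozygotes. Among N juveniles, expect N/4 homozygotes. If they are scarce, genotype embryos.
2. Score jaws at matched stages in wild-type or fl/+, Cre;fl/+, Cre-negative fl/fl and Cre;fl/fl larvae.
3. Before the cartilage degenerates, detect transcript and protein on adjacent sections, checking whether the antibody also binds paralogs. RNA without protein in Cre-negative homozygotes suggests a defective allele. Loss of RNA with Cre confirms recombination, but does not establish that it damaged the jaw.
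4. Inspect Cre-negative homozygotes for defects that null mutants show in other organs. These would support widespread loss of function.

Interpretation rests chiefly on the protein and jaws of the Cre-negative homozygotes. When both are normal, the Cre-dependent defect supports a requirement in the recombined lineage, which should be mapped with a reporter. When these fish are partly affected, report the hypomorphic background and assign only the additional damage to local deletion.

When they resemble the conditional mutants, describe the allele as a constitutive hypomorph. The jaw needs the gene, but expression in cartilage merely suggests where it acts. The line still serves for loss-of-function work, while locating the requirement takes a better allele or cartilage-specific rescue.

There is much less cause for concern if homozygotes are already known to be normal in this tissue, at this stage and on this genetic background.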